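Dear colleague,

A hurried reader can mistake a drug's glow for living parasites. When certain plant flavonols are tested on red fluorescent parasites inside immune cells, extra light survives washing and makes the treatment look weak, probably because retained compound shines too.

Likewise, a nitric oxide donor mixed with selenite and a thiol can appear partly intact when it is gone, because later products absorb at its wavelength. In both cases, the instrument credits two sources to one. Now take your plan.

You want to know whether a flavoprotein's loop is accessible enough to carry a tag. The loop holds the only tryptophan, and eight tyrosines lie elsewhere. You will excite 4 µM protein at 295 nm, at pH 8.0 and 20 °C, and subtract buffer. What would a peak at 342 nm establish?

You too are assigning a whole band to one source, although anything missing from the blank can contribute. Your counterpart to the retained drug may be tyrosine. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. A buried loop could thus look fit for tagging.

That peak alone wouldn't establish exposure. Replace the tryptophan and measure the variant at matched concentration, pH and settings. If it is dark, interpret the peak normally. If it emits, tyrosinate is the probable source. Then put 7-azatryptophan in the loop, excite at 310 nm and detect near 380 nm, confirming that unlabelled protein gives no band.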